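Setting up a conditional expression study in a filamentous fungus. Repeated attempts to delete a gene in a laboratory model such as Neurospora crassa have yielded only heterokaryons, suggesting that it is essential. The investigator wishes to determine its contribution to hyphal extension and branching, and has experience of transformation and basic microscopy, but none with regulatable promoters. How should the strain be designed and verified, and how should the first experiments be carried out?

Replace the native promoter with the copper-repressible tcu-1 promoter. Transform a mus-51 or mus-52 deletion strain with a hygromycin resistance cassette carrying 1 kb flanks, ideally also tagging the protein. Keep the gene on throughout with the copper chelator BCS (about 200 µM).

Purify homokaryons by microconidiation or by crossing, which can also remove the mus mutation. Confirm both junctions and loss of the native allele by PCR, and keep three independent isolates. Build an add-back by integrating the gene with its own promoter and terminator.

First compare extension and branching in wild-type, conditional and add-back strains on BCS. Losing native regulation can cause defects even with normal transcript levels and growth, and any that the add-back rescues count toward the gene's contribution.

Then titrate copper sulfate (roughly 10 to 250 µM) in all three, measuring the total effect against wild type. Shift growing mycelium to copper and follow protein loss, tip extension and branch spacing over 24 hours, emphasizing early changes because dying hyphae branch abnormally.

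If repression is insufficient, try the quinic acid-inducible qa-2 promoter, controlling for its low-glucose requirement.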